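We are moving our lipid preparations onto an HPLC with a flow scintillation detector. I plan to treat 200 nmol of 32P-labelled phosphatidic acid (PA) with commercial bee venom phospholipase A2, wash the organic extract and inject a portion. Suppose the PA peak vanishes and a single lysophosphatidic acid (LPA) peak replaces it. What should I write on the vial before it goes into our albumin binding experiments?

Writing "200 nmol, pure" could misstate both the quantity and the contents. Your detector cannot register monoglyceride, and any radioactive phosphate released in forming it would leave with the wash. Bee venom digests of a fluorescent, ether-linked PA can contain a product with the TLC mobility of monoglyceride. Whether yours does needs a small trial.

Set up two tubes of nonradioactive PA under your planned conditions, omitting the enzyme from one. Spot their extracts on a silica plate alongside the least monoglyceride that would disturb your binding measurements. Develop in hexane/diethyl ether/acetic acid, roughly 60:40:1, and spray with primuline. Read the plate only if that standard is visible and has left the origin, adding ether to the solvent if it has not moved enough.

For the quantity, collect the LPA peak, count it, and divide by the PA's decay-corrected specific activity, scaling for the portion injected.

If both lanes lack monoglyceride, put that figure on the vial. If both contain it, look into your starting material and technique. If it appears only with enzyme, isolate the LPA and label the vial from a fresh count.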